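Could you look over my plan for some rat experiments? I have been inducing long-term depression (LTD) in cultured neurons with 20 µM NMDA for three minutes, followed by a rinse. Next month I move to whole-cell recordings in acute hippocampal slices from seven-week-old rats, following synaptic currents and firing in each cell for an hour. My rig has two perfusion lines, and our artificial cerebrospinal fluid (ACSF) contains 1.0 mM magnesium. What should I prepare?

Above all, install a third line for the antagonist APV. In slices from young adult mice, your dose can depolarize some neurons permanently when it is merely rinsed away, even though rinsing works in cultures. NMDA probably stays in the tissue and keeps driving receptors that have lost their magnesium block. Throwing out those recordings could leave you studying only resistant cells. I would take the same precaution in rats, although you will need to confirm that it transfers.

1. Make your ACSF with 125 mM NaCl, 25 mM NaHCO₃, 1.25 mM NaH₂PO₄, 3 mM KCl, 25 mM glucose, 2 mM CaCl₂, 1.3 mM MgCl₂ and 1 mM sodium ascorbate, and gas it with carbogen. The extra magnesium and the ascorbate are said to keep cells healthier.
2. Fill all the tubing beforehand and match the transit times, so that APV reaches the chamber right behind the NMDA.
3. Collect your baseline at 32°C and 3 mL/min.
4. Give 20 µM NMDA in that ACSF for three minutes.
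5. Follow at once with 100 µM APV in ACSF for five minutes, then use plain ACSF until the end. You should still get LTD, but cannot assess NMDA receptor responses while APV remains.
6. Interleave controls that get APV without NMDA. Their resting potential should hold steady, but threshold may rise and spike upstrokes may slow with time, so compare changes between groups.
7. In a few slices, include APV during the whole induction to verify that it blocks LTD.

Going by mice, expect around four minutes of firing, recovery to near rest, and currents down by roughly 30% at an hour. Recovered neurons may fire less during long steps.

Each ingredient's benefit has not been measured, so start with a pilot and log every failure to repolarize. If these recur, time the APV's arrival. If depression disappears, look for APV arriving prematurely or left over from the previous run.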